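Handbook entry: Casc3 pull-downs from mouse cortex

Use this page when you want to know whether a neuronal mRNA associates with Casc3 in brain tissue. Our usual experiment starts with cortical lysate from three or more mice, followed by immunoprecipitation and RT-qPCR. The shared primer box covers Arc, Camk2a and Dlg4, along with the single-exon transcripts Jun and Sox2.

1. Run matched IgG alongside Casc3 on each lysate, because background is specific to each amplicon.
2. Divide each amplicon's Casc3 percent input by its IgG percent input to obtain enrichment.
3. Treat Jun and Sox2 as possibly weakly bound. Human Casc3 and eIF4A3 crosslink to intronless RNAs, so normalizing to these can erase real signal.
4. Accept a negative only if it stays near IgG and is unaffected by confirmed Casc3 depletion, for example in cultured neurons. Findings vary between labs, and your reference may carry little bias.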